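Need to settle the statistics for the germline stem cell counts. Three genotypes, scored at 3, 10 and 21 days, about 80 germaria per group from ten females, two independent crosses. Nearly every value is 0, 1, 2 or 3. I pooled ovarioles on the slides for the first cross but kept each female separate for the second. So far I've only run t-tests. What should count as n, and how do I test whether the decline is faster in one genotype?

The female is your n, so about ten per group per cross, because germaria from one fly aren't independent. Test for a faster decline with the genotype by age interaction, which separate t-tests can't give you.

1. Make the second cross your main analysis, since you know which germaria belong to which female. Calculate mean stem cells per germarium for each fly. Averages of several germaria usually behave well enough for a linear model, even though the raw values are 0 to 3.

2. In R, fit lm(mean_GSC ~ genotype * age), with age as a factor because loss may not be linear, and test the interaction with anova(). Check the residuals for unequal spread.

3. Use emmeans to compare each genotype's drop from day 3 to day 21 with the control's, applying a Holm correction. Report the difference in cells lost with its 95% confidence interval. If starting counts differ much, compare proportional loss too, since a genotype starting low has fewer cells to lose.

4. Present the first cross alongside as a check on the direction and size of the effect. You can't recover female identity, and treating its germaria as independent would overstate the precision.

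5. Plot each female's mean against age, with group means and intervals, and add stacked bars showing the fractions with 0, 1, 2 and 3 or more cells. State the numbers of germaria, females and crosses.

If germaria per female vary widely, or many values are zero, use an ordinal mixed model instead, with clmm(GSC ~ genotype * age + (1|female)) from the ordinal package. Make GSC an ordered factor and give every female a unique ID. Avoid ordinary Poisson regression, as these counts usually vary much less than it assumes.

If the result is borderline or the crosses disagree, run a third with females kept separate and several vials per genotype, score it blind, and add cross as a fixed blocking factor.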